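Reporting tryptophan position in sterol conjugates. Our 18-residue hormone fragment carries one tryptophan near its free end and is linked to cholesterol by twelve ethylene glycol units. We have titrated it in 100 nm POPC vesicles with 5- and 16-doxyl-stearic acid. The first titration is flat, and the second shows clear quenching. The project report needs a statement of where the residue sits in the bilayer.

The usual first move is to award the residue the stronger quencher's depth. Resist it here. Buried tryptophans generally respond to both probes, and a lone 16-doxyl response probably reflects that label looping up to the surface.

1. Titrate acrylamide in buffer and in vesicles, with 290 nm excitation, to measure water contact directly. Obtain Ksv from I₀/I = 1 + Ksv[Q], where I₀/I is the fold decrease in intensity and [Q] is acrylamide concentration.

2. Repeat with the untagged fragment, because even nonbinders can lose about a third of their Ksv. Burial should cost far more.

3. Overlay the buffer and vesicle spectra for a second opinion. Insertion normally brings a blue shift and extra brightness.

4. Rule out free peptide, which mimics surface exposure. Add conjugate to di-8-ANEPPS vesicles and look for a saturable change in the 455/525 nm excitation ratio at 670 nm emission.

5. Report a bound, accessible residue as lying near the headgroups, reserving burial for strong protection with matching spectra. Until then, write "Surface placement is a working model, and depth was not determined."

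6. Confirm probe uptake, since the looping explanation is unproven and rests on one peptide family.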